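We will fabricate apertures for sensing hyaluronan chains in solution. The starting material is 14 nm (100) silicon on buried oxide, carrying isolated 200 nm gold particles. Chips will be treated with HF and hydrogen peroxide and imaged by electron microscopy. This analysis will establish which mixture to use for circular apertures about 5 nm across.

The customary first choice would be any HF-rich bath that drills bulk silicon straight. On such thin films, however, peroxide near 0.15 M drives large gold particles sideways, producing narrow slits up to micrometers long. We will therefore use about 20 mM peroxide in 19 M HF (fresh water, 49% HF and 30% peroxide, 160:320:1 by volume) for 60 seconds, with full precautions against potentially fatal HF contact. Because the supporting evidence is qualitative, we will inspect SEM fields spanning several micrometers and halve the peroxide at constant HF if slits occur.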